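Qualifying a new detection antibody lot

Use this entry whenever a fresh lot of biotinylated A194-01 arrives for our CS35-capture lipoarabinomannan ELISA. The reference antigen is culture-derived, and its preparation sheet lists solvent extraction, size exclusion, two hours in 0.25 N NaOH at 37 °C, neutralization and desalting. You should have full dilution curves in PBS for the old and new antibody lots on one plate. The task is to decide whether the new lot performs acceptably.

1. Read the antigen's history. Native lipoarabinomannan carries esters that probably mask arabinan epitopes, and removing them with base can lower the saturating concentration about tenfold in this sandwich. Our reference has already received that treatment during preparation.
2. Use the reference as supplied, because further alkali should expose nothing new and extra handling loses material.
3. Fit the two existing curves with four-parameter logistic models. Both used the same antigen, so they compare the antibody lots fairly.
4. Accept the new lot if its EC50, plateau and blank meet our usual tolerances, since these cover potency, range and background.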